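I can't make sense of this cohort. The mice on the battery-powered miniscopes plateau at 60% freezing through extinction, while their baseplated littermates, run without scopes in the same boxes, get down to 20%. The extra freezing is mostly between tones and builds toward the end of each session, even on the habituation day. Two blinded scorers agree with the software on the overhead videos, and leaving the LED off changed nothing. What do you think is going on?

My best bet is fatigue from the scope and battery weight, with resting scored as freezing. Buildup before any shock argues against conditioned fear. A mouse propping its device on the floor or wall, nose down or head tilted, could be resting or freezing, so scorer agreement doesn't validate the scores.

1. Test weight by filming from the side in a neutral box with no scope, a weight-matched dummy and a powered scope. Propping or extra immobility with the dummy implicates load. Use a lighter battery or counterbalanced tether, try a week of dummy habituation, and recheck posture.
2. If only the powered scope does it, check for heat or electronic whine, both possible with the LED off, and shorten sessions.

Don't call the plateau impaired extinction. If ambiguous bouts are common, report freezing only from the littermates, and compare imaging during tones with pre-tone baselines. Deleting those bouts would discard real freezing too. Next time, put dummies on the controls once the load allows normal posture.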